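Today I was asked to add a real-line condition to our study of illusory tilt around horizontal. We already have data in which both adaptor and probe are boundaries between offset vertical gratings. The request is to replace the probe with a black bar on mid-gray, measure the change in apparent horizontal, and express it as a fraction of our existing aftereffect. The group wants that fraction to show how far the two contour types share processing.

I should put the bar on continuous vertical lines copied from the inducers, with offsets removed and positions midway between the originals. Width, spacing, luminances and aperture all stay. Plain gray would change the background along with the contour, which can conceal transfer even at equal mean luminance. Our proposed fraction would inherit that loss, since only its denominator has matching backgrounds.

I will keep gray as one comparison and add scattered horizontal dashes as another, equating mean luminance. To check intersections, I will also interrupt the vertical lines, leaving 0.5° clear for a 0.1° bar and jittering their tips by up to 0.3°. That version and the dashes get equal total line length.

Every background needs unadapted trials and counterbalanced adapted blocks. Fitting P(clockwise) = 1/(1 + exp(−a(x − b))) against angle x gives me the change in b to compare within observers, while a flags harder judgments. Bar-to-bar adaptation provides a reference.

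I expect modest transfer at best. With so little evidence available, I must measure the matching advantage here.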